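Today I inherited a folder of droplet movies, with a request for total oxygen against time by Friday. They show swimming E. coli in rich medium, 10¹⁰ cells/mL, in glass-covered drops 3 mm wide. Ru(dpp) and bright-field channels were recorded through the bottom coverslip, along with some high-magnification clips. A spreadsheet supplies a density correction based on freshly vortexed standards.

I'm tempted to apply the spreadsheet everywhere, but do these drops resemble vortexed samples? With rich-medium uptake, the penetration length √(D·c_sat/(k·n)) is about 300 µm, a fifth of the radius. The interior should go anoxic, and its cells will stop and sink. I'd be viewing the dye through sediment and counting the dimness as oxygen. The standards have no sediment, so I can't trust that correction there. I don't know the bias, but over so much area even a small one matters.

So I need masks first, drawn from bright field, with the clips confirming immotility. I'll redo them for every frame because cores change, and leave coreless frames whole. Masked areas get labelled "inferred anoxic".

Only the swimming shell gets converted and integrated. I'll subtract background, average by edge distance and use c/c_sat = (F₀/F − 1)/(F₀ − 1), with sample F and anoxic F₀ both normalised to air, after checking linearity. I'll flag the dense rim and see whether oxygen vanishes at each mask. A direct central value would need something like lifetime imaging.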